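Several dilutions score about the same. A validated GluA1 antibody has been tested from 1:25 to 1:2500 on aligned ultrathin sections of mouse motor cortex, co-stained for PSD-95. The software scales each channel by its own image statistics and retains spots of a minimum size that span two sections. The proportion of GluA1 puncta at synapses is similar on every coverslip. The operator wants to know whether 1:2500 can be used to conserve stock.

A level proportion is expected with this kind of detection and does not show that 1:2500 is sufficient. Dilution removes puncta at synapses and elsewhere at similar rates. Over a hundredfold range, you may retain only about a half to an eighth of your synapse detections while the proportion barely moves.

To resolve the tie, confirm that every stack was processed with the same probability cutoff. Divide each stack's synapse count by its volume, which is imaged area × section thickness × number of sections. Plot this density against dilution and use the weakest stain that still preserves it. Go weaker only if the proportion at synapses rises substantially. If density is far above 1 per µm³, inspect for nonspecific binding before accepting it.

If the proportion is disappointing everywhere, try other GluA1 antibodies and rank them mainly on that measure, remembering that some receptor really is extrasynaptic.

This behavior has been documented only sparsely and may fail with poor antibodies or further dilution. Restain at your chosen dilution and the next weaker one to confirm.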